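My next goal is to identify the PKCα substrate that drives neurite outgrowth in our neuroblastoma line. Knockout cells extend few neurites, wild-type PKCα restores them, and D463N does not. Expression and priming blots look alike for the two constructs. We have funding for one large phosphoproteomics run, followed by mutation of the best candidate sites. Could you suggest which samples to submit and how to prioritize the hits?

Hold the run until you have tried a second inactive mutant. A substrate search assumes that outgrowth needs catalysis, and D463N cannot establish that alone. Despite being primed, it binds ATP over 1,000 times less tightly than wild type and may lose conformation-dependent functions. D463H is equally inactive, yet resembles or exaggerates wild type in cells.

1. Build D463H to accompany D463N, wild type and vector, and confirm inactivity and priming. Avoid relying on the ATP-binding lysine, whose mutation can impair priming.

2. Measure ATP and ADP binding by microscale thermophoresis. Use 50–100 nM labeled full-length protein, 10 mM MgCl₂, and twofold nucleotide dilutions starting in the millimolar range. Without saturation, report Kd as a lower bound. A single-concentration thermal shift will not do, because nucleotides stabilize both mutants.

3. Calculate occupancy as [ATP]/([ATP] + Kd), neglecting ADP. Assuming 2 mM ATP and a wild-type Kd of 5 µM, a 100-fold loss gives 80% and a 1,000-fold loss gives 29%. Occupancy is a plausible but unproven reason for the mutants' differences.

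4. Treat cells with 500 nM PMA for 0, 4 and 24 hours. Follow dephosphorylation, degradation and partitioning in 1% Triton X-100, and favor the mutant that tracks wild type. Do check this yourself, because the cellular evidence rests mainly on overexpression in one glioma line and other labs' results are mixed.

5. Score neurites with every construct at matched protein levels.

If either mutant restores outgrowth, it can occur without PKCα catalysis, and binding partners may be a better investment. Because D463H is a gain-of-function allele, look for outgrowth exceeding wild type at endogenous expression, which could indicate a bypass.

If both fail and one is regulated almost normally, corroborate with acute inhibition, remembering that ATP-competitive compounds also alter conformation. Then submit all four lines, and prioritize sites phosphorylated with wild type but with neither mutant.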